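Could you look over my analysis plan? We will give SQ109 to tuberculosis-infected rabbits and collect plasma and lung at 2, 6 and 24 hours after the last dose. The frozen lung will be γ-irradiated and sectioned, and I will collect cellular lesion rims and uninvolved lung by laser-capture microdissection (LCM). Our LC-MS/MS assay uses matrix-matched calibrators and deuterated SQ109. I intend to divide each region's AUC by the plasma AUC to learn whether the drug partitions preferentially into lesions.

Add homogenates to your necropsy plan. In this preparation, SQ109 in LCM rims reads about tenfold below whole cellular lesion homogenates, while uninvolved lung reads about 2.5-fold low. Equal partitioning would therefore look like a fourfold preference for uninvolved lung. Your standards enter at extraction and cannot reveal drug already lost or still trapped in the section. The cause is unsettled, and the gaps survive careful handling.

1. From each rabbit, reserve unirradiated cellular lesions and uninvolved lung for homogenizing. Choose lesions that closely resemble your rims, or scaling could erase a real difference.
2. Dissect quickly and optimize extraction.
3. For each tissue separately, fit F = homogenate concentration / LCM concentration across the paired samples.
4. Multiply LCM values by their tissue's F, and check that they follow the homogenates across rabbits and all three times. This demonstrates consistency only, because it takes homogenates as true.

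Then calculate each partition coefficient as scaled tissue AUC / plasma AUC, and judge lesion preference from those values.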